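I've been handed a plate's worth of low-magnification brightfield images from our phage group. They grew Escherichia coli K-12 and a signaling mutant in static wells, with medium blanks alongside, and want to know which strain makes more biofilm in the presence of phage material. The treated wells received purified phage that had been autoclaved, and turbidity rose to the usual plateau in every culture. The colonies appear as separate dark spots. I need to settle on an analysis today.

Could I be counting something besides biofilm? When phage lyses much of a culture, matrix-deficient cells can form large aggregates that inflate a mutant's score. That would call for an infected matrix-null control and perhaps a maximum object area.

But this phage was autoclaved, and the cultures grew normally. There was no wave of lysis to produce those aggregates, and an area limit could discard real colonies. I'll invert the images, correct the background, apply one threshold to all wells, inspect the masks, and compare summed intensity across replicates as usual.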